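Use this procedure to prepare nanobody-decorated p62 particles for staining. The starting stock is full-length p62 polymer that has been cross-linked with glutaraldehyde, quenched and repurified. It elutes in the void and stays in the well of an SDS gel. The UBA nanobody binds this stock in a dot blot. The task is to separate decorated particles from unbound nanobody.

1. Incubate the stock with excess nanobody to fill accessible sites. With native p62, even a UBA binder can dismantle oligomers and shift elution later, toward a PB1 mutant. These subunits are covalently joined, so binding cannot separate them and no mutant reference is needed.
2. Run the sizing column and pool the void as usual, because the decorated polymers remain excluded while free nanobody elutes late.
3. Blot the pool for nanobody and compare it with the void of a nanobody-only run, to confirm that the signal reflects binding.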